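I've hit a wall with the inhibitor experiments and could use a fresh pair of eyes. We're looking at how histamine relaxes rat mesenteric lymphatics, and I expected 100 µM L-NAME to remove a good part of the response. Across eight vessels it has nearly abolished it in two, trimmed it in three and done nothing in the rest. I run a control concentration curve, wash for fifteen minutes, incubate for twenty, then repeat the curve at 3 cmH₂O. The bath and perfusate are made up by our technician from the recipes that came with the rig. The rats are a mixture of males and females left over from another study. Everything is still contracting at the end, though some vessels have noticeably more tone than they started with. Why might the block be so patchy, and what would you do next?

My best bet is that the nitric oxide component is modest and is being obscured by drift between your two curves. Histamine can also relax lymphatic muscle directly through H2 receptors, so a complete block isn't assured.

- Baseline shifts and desensitisation come first. L-NAME can itself raise tone, while repeated histamine responses can fade and mimic a block. Express relaxation as a percentage of the tone present before each curve, using calcium-free diameter, and wash until baseline returns.
- Endothelial damage from bubbles or handling would leave less to block. Check each vessel with acetylcholine, around 1 µM.
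- Inhibition may be incomplete, because L-NAME needs hydrolysis to become fully active. Make it fresh, allow 30 to 40 minutes, and keep it in every histamine solution. Check both recipes for L-arginine, which is sometimes added to the perfusate at 1 mM to enhance flow responses and can outcompete 100 µM L-NAME. If it is there, use fresh vessels without it. Avoid compensating with 1 mM L-NAME, which can itself weaken contractions.
- Sex, age or previous treatment could contribute, although eight vessels can't settle that.

First, plot the existing block against tone change, sex and age. Then run paired vessels from untreated rats of one sex and age, giving one L-NAME and the other vehicle between curves.

If the vehicle curve also shrinks, switch to one curve per vessel. If acetylcholine relaxation persists, try 100 µM L-NNA. If it disappears while histamine still works, you have a largely NO-independent response, and I would test cimetidine next.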